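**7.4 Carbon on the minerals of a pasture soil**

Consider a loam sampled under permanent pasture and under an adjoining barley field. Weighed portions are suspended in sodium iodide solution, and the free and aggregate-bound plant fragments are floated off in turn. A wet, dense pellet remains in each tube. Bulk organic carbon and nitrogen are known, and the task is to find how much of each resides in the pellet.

Most people would first rinse the pellet clean. However, sodium-saturated soil releases organic matter as its salt is diluted, and three rinses can discard about a tenth of total soil carbon. Instead, confirm that the reagent contains no appreciable C or N, aspirate the liquid and dry the pellet unwashed at about 50 °C. Weigh it, salt included, grind it all and keep it in a desiccator until analysis. For either element, pool (g/kg soil) = measured concentration (g/kg) × salt-inclusive mass / starting dry soil mass. The salt lowers the concentration and raises the mass by the same factor.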